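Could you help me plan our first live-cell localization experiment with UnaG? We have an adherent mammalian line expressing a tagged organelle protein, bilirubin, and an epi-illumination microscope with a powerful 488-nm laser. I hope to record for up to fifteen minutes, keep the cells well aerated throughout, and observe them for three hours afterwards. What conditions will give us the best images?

Replace aeration with oxygen scavenging plus bilirubin. Air speeds UnaG's photo-oxidative off-switching about fivefold, leaving dim events, and unprotected cells stop moving under prolonged intense light. Scavenged medium sustains blinking, raises photon yield and protects cells.

1. Make up phenol-red-free, high-glucose DMEM with 75 mM HEPES (pH 8) and 2% w/v glucose. The HEPES offsets acid production.
2. Once the microscope is ready, supplement it with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin.
3. Acquire in a generous volume at about 300 W/cm². Exposures above 150 ms favor precision, while shorter ones favor speed. Cut bilirubin if emitters overlap.
4. Put the cells back in growth medium.
5. Check photons per event against a scavenger-free sample. Follow exposed and unexposed cells for movement, shape and viability staining, since appearance alone can hide damage.

Three-hour survival after fifteen minutes at this intensity is realistic, but the support is limited to Cos7 cells and does not demonstrate normal physiology. Validate your line, and reconsider this buffer if your process requires oxygen.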